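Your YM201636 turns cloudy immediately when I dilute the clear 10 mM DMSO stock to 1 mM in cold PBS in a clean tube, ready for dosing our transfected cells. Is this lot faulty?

Probably not. YM201636 is poorly soluble in water, and 1 mM in cold PBS is far more than I would expect to stay dissolved, even with 10% DMSO. A clear stock that clouds on dilution points to ordinary precipitation.

Discard the cloudy tube, since the dose would be unpredictable and filtering would remove compound. Skip the PBS and make any intermediate dilution in DMSO. For a typical 1 µM treatment, mix 5 µL of stock with 45 µL of DMSO to give 1 mM, then add 10 µL of that to 10 mL of complete medium at 37°C, mixing immediately. Use it promptly to replace the medium on your cells, and give controls a matching 0.1% DMSO. For larger volumes, you can add the 10 mM stock directly at 1:10,000. Before dosing, wash recently transfected cells and their controls at least three times with complete medium, since leftover transfection reagent can also precipitate the drug.

To confirm activity, treat a spare well of untransfected cells alongside. Most responsive lines show clear cytoplasmic vacuoles by phase contrast within one to three hours.

Keep the stock in small, tightly capped aliquots at -20°C or below, and let them reach room temperature before opening, because absorbed water reduces solubility. If the stock itself develops crystals that gentle warming and sonication won't clear, or properly diluted compound fails in a line known to respond, contact technical support with the lot number.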